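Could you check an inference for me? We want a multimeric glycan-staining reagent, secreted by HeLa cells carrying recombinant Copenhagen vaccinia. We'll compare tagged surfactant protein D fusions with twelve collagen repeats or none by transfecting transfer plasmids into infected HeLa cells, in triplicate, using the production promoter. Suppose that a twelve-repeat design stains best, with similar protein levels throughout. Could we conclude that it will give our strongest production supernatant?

You would be measuring material made by one route to predict the output of another. Supernatant activity is roughly concentration multiplied by activity per molecule, so an order established at equal yields can collapse if the second route makes the candidates in unequal amounts.

Your two routes are the plasmid and the viral genome. Collagen-containing surfactant protein D fusions can lead from plasmids and then be poorly expressed as recombinants, losing clearly to a collagen-free fusion with a flexible linker, even with identical cassettes and cells. Nobody knows why. With your binding domain this is an untested risk, but you could overrate the twelve-repeat design and discard the better producer.

Conclude only that it belongs on the shortlist. Screen the collagen-free form with and without a linker after the coiled coil, and build the better version alongside your winner. Infect HeLa cells in parallel with sequence-verified, titred stocks, matching multiplicity and harvest time. Find the dilution of each supernatant that gives a fixed, unsaturated stain, and choose the recombinant that reproducibly delivers more activity per millilitre.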